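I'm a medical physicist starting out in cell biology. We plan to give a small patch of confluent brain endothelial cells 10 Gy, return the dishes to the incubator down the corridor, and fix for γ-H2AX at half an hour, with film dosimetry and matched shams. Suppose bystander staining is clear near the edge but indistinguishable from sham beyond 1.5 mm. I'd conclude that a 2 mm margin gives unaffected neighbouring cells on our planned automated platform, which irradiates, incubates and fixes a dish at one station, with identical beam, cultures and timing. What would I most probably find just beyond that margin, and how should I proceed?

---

The margin transfers only if the signal travels the same way in both setups. Scattered dose should match, given the identical beam and your film, and relay through gap junctions should match in identical cultures. Anything released into the medium is different, because one dish gets carried down a corridor and the other stays still.

How far could such a signal get? A small molecule diffuses at about 0.0005 to 0.001 square millimetres per second, giving a characteristic spread along the monolayer of roughly 2 to 3 mm in 1,800 seconds. A small protein manages about 1 mm. Your margin therefore lies within the diffusion range of small messengers, with no room to spare.

Now consider the walk. Sloshing moves medium at millimetres per second or more, so a few seconds of carrying outdoes half an hour of diffusion. That might seem to extend the effect, but the source is small. Material concentrated in perhaps ten microlitres over the patch gets mixed into a couple of millilitres, a dilution of a hundredfold or more. An early burst could fall below the response threshold, leaving only the short-range staining from cell contacts and later release. Your shams cannot reveal this, since they have no burst to disperse. On the platform, the same burst would stay concentrated and spread outward over neighbouring cells.

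I would therefore expect γ-H2AX above sham just beyond 2 mm on the platform, fading with distance. My confidence is moderate, since I am surer of the transport than of how much these cells depend on early soluble signals. Before adopting a margin, irradiate, incubate and fix dishes without moving them, alongside equally stationary shams, and map the staining out to at least 6 mm. Set the margin from where that profile reaches baseline.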